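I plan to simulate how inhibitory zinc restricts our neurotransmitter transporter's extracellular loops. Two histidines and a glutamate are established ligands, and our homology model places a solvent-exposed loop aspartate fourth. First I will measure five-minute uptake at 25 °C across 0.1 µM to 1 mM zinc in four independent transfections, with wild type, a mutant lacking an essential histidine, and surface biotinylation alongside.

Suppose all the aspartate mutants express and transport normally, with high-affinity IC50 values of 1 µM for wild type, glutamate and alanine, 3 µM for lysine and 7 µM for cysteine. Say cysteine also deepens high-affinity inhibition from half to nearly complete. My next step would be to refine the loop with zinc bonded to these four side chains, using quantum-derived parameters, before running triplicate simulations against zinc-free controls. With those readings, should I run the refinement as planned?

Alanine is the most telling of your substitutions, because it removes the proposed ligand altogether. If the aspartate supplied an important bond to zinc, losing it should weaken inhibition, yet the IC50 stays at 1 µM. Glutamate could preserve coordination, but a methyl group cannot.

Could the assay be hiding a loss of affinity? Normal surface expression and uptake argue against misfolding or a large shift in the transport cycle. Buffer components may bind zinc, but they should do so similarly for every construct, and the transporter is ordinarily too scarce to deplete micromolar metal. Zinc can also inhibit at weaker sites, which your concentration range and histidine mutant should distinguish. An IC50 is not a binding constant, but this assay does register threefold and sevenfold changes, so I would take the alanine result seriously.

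Do the other mutants require this position to touch zinc, or even to lie beside it? Lysine reverses a charge and could act from a distance or reshape the loop. Cysteine could create a contact that wild type never makes, or alter how the transporter responds to bound metal. The cause is unknown, and neither shift locates the native aspartate. That leaves the homology model, whose exposed loop could have put the wrong residue fourth.

A bonded simulation cannot reveal that error. It would tether the loop in all three runs and produce the restriction you hope to discover, however good the quantum-derived parameters were.

I would therefore hold off on the refinement. A silent alanine is not decisive, since some sites tolerate losing a ligand, and labs' results on such assignments are mixed, so check this in your own transporter. Mutate the other plausible ligands around the site to alanine and titrate them alongside your existing controls. Also look for a zinc-bound structure of this transporter or a close relative, and measure each candidate's distance to the metal. Impose a fourth bond only when that evidence supports a particular residue.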